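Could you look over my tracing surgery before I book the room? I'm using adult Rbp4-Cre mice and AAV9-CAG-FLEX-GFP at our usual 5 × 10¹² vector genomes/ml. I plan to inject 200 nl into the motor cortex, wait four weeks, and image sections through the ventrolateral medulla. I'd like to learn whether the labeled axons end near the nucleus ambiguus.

Go ahead with your usual dose. Sudden toxicity at two to three weeks has been described when AAV is injected into the ventrolateral medulla itself, which is why stocks are diluted for that target. Your pipette goes into cortex, and the medulla is simply where you will image axons, so that dose reduction does not carry over.

Inject slowly, pause before withdrawing, and provide routine postoperative care. At four weeks, verify the cortical injection site, stain the brainstem for GFP and ChAT, and map boutons relative to the ambiguus motor neurons.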